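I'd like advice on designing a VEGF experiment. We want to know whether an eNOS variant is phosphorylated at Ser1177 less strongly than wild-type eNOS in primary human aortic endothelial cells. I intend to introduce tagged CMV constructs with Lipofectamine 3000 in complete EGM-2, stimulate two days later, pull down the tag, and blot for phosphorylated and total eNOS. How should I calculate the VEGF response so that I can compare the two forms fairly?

For each construct, divide the phospho-Ser1177 signal by total tagged eNOS, and then divide the ratio with VEGF by the ratio without it. Compare those fold responses across independent experiments.

That calculation only works if the bands are well above background, and your transfection is the weak link. Plain Lipofectamine 3000 gives hardly any overexpression in these cells. You would be dividing one faint band by another, and a real defect in the variant could vanish in the noise.

Keeping the TBK1/IKKε inhibitor MRT67307 on after transfection gives about four to five times more protein, and the expressed eNOS is still phosphorylated in response to VEGF. Set it up this way:

1. Prepare wild-type, variant and empty-vector complexes, starting at 2.5 µg DNA per million cells. For a dish of 400,000 cells, that is 1 µg.
2. Add MRT67307 to 5 µM, directly followed by the complexes.
3. Rinse at 4 hours, and **replace the medium with complete EGM-2 containing 5 µM MRT67307 again**. Everything depends on this refeed, as neither pretreatment alone nor drug limited to the transfection period improves expression.
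4. Wash out the inhibitor at around 24 hours. The cells go on expressing the construct, and extending the treatment won't help.
5. At 48 hours, stimulate paired dishes with VEGF or vehicle, lyse with phosphatase inhibitors, and pull down the tag.
6. Quantify both signals within the linear range, using the empty-vector pull-down to assess background.

Give every dish the same drug exposure, including the empty vector. Washout can't be assumed to return everything in the cell to normal, so your comparison should be between identically treated cultures.

I wouldn't begin by piling on DNA, which is unreliable in cells seeded the previous day. Put the 24-hour treatment into the protocol first, and calculate your VEGF responses from those samples.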